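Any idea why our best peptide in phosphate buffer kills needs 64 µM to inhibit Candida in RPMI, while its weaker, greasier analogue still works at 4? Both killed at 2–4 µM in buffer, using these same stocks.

My best bet is that your lead is salt sensitive. Dilute phosphate buffer favours peptides that bind mainly by charge, whereas RPMI has roughly physiological salt plus calcium and magnesium, which weaken that attraction. The greasier analogue can probably rely more on hydrophobic insertion, so it keeps working. Growth assays also usually use fewer cells and longer exposure, which can cancel a modest salt penalty and leave it inhibiting at its buffer killing concentration. Even close analogues can swap rank this way, and 2 versus 4 µM in buffer is within normal assay variation anyway.

These are the causes I'd consider, likeliest first:

1. Salt or divalent cations are blocking binding. Repeat the buffer killing assay with 150 mM NaCl, then separately with 0.4 mM each of calcium and magnesium. A much larger shift for the lead confirms it. The usual remedy is a modest increase in hydrophobicity, such as a Trp substitution.

2. Survivors are growing back. A 99% kill looks excellent at two hours but can leave a turbid well the next day, especially if Candida degrades or mops up the peptide. Look for colony counts that fall and then rebound. If LC-MS of the supernatant shows cleavage, try terminal capping or D-amino acids.

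3. The pH differs. This matters mainly if the lead is histidine rich and your buffer is more acidic than the RPMI. Match both at pH 7.0, and if that explains it, try replacing His with Lys or Arg.

The quickest way to separate these is one side-by-side experiment with both peptides at 1 to 64 µM in buffer, buffer plus salts, and RPMI. Keep the inoculum, pH and plasticware the same (ideally polypropylene), and plate at two hours, then again at 24 hours for RPMI. Poor early killing in both salted buffer and RPMI points to ions, while good early killing followed by growth points to regrowth. If only RPMI blocks early killing, add its components back to buffer in groups.

From here, I'd rank peptides in RPMI and set each dose from its own curve, since no single correction from buffer will suit both. Treat the analogue as your working lead, but check haemolysis first, since greasier peptides often damage mammalian cells too.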